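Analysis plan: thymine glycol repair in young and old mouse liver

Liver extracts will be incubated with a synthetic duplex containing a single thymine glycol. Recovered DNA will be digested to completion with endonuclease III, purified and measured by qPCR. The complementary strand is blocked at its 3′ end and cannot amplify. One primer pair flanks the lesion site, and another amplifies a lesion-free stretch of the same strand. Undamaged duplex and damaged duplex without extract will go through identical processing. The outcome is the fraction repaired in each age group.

The flanking primers will be used as designed. Primer placement needs special care when thymine glycol is still present in a continuous template, because Taq sometimes copies through it and unrepaired molecules then count as repaired. That situation calls for non-proofreading Taq and a primer ending one nucleotide beyond the lesion. Here, endonuclease III removes the remaining lesions and cuts those strands before PCR. Unrepaired strands are therefore severed between the primers, leaving no lesion to copy through.

The analysis will follow ordinary relative quantification.

1. Dilution series will confirm that both amplicons approximately double each cycle.
2. For every sample, ΔCt will be the flanking amplicon's Ct minus the reference Ct.
3. Subtracting the undamaged control's ΔCt will give ΔΔCt, and the intact fraction will be f = 2^(−ΔΔCt).
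4. The digested damaged control without extract will supply the background b, and repair will be reported as (f − b)/(1 − b).

Technical replicates will be averaged, and age groups will be compared with the animal as the unit of analysis.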